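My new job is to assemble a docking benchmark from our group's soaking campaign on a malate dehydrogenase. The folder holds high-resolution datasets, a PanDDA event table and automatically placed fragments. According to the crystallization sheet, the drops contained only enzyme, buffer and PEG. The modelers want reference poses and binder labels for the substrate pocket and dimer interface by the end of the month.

An event arises wherever one crystal's density departs from the average, so shifting protein can produce one too. These crystals had no added NAD, and mobile cofactor loops could have filled my table with false binders despite the resolution.

Before labeling anything, I'll look for events recurring on those loops, particularly in solvent-only crystals. If they dominate, I'll request a rescreen of enzyme co-crystallized with saturating NAD, starting at 5 mM, since nobody needs that pocket. Improvement isn't assured, so a solvent-only pilot must look quiet first. Only convincing ligand density will become a reference pose.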